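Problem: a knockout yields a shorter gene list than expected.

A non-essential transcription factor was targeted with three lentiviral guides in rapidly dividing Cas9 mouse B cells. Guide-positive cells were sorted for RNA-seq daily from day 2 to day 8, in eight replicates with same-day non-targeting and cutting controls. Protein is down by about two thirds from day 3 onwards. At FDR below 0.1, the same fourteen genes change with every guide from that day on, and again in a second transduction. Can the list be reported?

Dismissing these fourteen genes as the remains of a larger response would misread the data and prompt a needless repeat. That concern arises when an edited, dividing pool is sampled only late. Overgrowth by functional cells or compensation may erase a day 3–5 signature by about day 7, despite sorting and a non-essential score. The usual precaution is to harvest around day 4, or day 2 for essential genes. Findings on such fading are mixed, so check for it in your own samples.

Here, collection ran daily from day 2. The early window was measured, protein was already depleted within it, and the list stayed the same. Nothing faded.

Proceed with the ordinary analysis. Compare each guide with its same-day controls, tabulate fold changes and adjusted P values, and show the agreement between transductions. Report a small, reproducible response in this line under these conditions, giving the harvest days and extent of protein loss. Note, as usual, that pooled measurements understate effects in null cells and that responsive genes need not be direct targets.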